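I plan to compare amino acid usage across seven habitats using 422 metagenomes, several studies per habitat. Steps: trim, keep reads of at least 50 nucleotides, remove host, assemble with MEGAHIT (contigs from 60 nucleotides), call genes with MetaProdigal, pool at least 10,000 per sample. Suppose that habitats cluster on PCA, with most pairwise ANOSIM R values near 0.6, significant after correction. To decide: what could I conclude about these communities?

MEGAHIT preferentially assembles abundant organisms, and MetaProdigal calls genes using models suited to bacteria and archaea, less reliably on very short contigs. Could this create the clusters? Every sample passes through the same pipeline, so shared biases largely cancel. Miscalls would have to be both common and habitat-specific across several independent studies. Short fragments contribute few residues each, and 10,000 genes supply roughly a million or more, so an artefact this strong is unlikely.

I could conclude that these habitats differ reproducibly in the amino acid composition encoded by their dominant prokaryotes. An R near 0.6 means clear separation with some overlap, and the PCA loadings will identify the residues responsible.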